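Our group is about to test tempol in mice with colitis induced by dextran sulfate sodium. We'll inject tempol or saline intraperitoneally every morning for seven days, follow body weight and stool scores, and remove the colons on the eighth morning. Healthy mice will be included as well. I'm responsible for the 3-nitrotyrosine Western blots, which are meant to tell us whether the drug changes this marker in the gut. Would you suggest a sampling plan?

Add a collection shortly after dosing. Tempol's effect on this marker can be brief. In mouse skin inflamed with imiquimod, the signal is down within 30 minutes and back to diseased levels by 24 hours, although daily dosing reduces macrophage influx and discomfort. Whether colon follows that course is not established, which is a reason to sample twice.

On day seven, take colons from one set of tempol and saline mice about 30 minutes after injection. Match their exposure to dextran sulfate sodium, and stagger the doses to hold that interval constant. Quickly flush the same segment from each mouse and snap-freeze it. Collect the remaining tempol and saline mice at 24 hours.

Blot these beside healthy colon to confirm that disease raises the signal. If your primary antibody is from mouse, run a duplicate without it, and change to a non-mouse antibody if the group differences remain.

Compare tempol with saline separately at each time. If neither shows a decrease, try other intervals or another assay. If only the early samples do, adopt the 30-minute collection for this marker.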